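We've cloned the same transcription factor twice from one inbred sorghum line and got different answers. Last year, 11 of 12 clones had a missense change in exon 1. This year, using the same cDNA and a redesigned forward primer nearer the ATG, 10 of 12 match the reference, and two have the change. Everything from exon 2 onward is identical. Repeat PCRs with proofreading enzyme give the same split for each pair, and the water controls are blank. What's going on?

My best bet is that you're amplifying two real templates, quite possibly from a duplicated first exon, and each forward primer favours a different one. A mismatch under a primer or a large 5′ UTR insertion can skew the ratio that far. The same change recurring with a proofreading enzyme rules out random PCR error, and the reversal with the same cDNA points to the primers.

There are three explanations worth considering:

- The gene may have two copies of exon 1, with different UTRs, spliced to a shared exon 2. That would fit the identical downstream sequence, and lets even a homozygous plant express two coding sequences. The extra copy could lie many kilobases upstream.
- The line may carry a recent duplicate of the whole gene, perhaps a tandem copy that is collapsed or absent in the reference. With either duplication, every plant would have both bases in its genomic DNA, and you'd need copy-specific primers.
- The line may have two alleles, through residual heterozygosity or mixed seed, with a linked difference under a primer. This moves to the top if the RNA came from pooled plants. Individuals would differ or their progeny would segregate, and you could fix each allele by selfing.

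First, check that the changed base lies outside both primers, since any sequence under a primer is overwritten by it. Also BLAST exon 1 and both primers against the reference and other sorghum assemblies, and compare the UTR sequence in last year's clones with the new primer. Group the clones by UTR and coding sequence together, since a distinctive UTR linked to the change suggests another copy.

The quickest bench test is to amplify across the site from genomic DNA of eight to ten individual plants, using fresh primers in exon 1 sequence shared by both clone types, and sequence the products directly. A double peak in every plant indicates duplication, while differences between plants indicate alleles. If all show only the reference base, sequence fresh cDNA from one of them, amplified with each forward primer separately, as the genomic primers may have missed a copy or the original prep may have included another genotype.

If it is a duplication, long-range PCR with nanopore sequencing, including the upstream region, should show what is duplicated and which copy gives each transcript. Keep both clone types meanwhile, and don't treat the clone ratios as expression levels. To learn which predominates in your tissue, use 5′ RACE from exon 2, which avoids the gene-specific forward primer.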